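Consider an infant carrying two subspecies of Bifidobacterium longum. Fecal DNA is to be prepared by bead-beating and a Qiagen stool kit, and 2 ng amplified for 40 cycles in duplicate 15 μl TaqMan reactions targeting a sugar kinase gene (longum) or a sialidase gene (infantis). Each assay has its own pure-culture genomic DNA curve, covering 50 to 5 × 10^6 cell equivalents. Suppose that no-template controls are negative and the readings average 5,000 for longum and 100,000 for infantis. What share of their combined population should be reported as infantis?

Follow a cell of each subspecies out of the stool. Both have much the same thick Gram-positive wall, meet the same beads and should break at similar rates. Once they are lysed, it no longer matters whether either was expressing its sialidase or sugar kinase, because you are counting chromosomal genes. Their DNA then passes through the same column, so losses should largely cancel in the ratio.

In the well, each target finds itself among other fecal DNA and perhaps traces of inhibitors, which the pure standards never encountered. Could that delay amplification enough to matter? Two nanograms in 15 μl is a very light load, the kit removes most inhibitors, and a signal requires both primers and the probe to bind. Any delay shared by the assays also mostly cancels. Even a full cycle of bias affecting just one assay would move the infantis share only to about 91% or 98%. Making the two populations equal would take more than four cycles, and nothing here suggests that.

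We can also check that this many genomes fit in the tube. An infantis chromosome weighs roughly 3 fg, so 100,000 copies contribute about 0.3 ng, and longum adds a little over 0.01 ng. Together they make up roughly 16% of your input, which is entirely plausible for an infant. Both readings lie well within their curves, and calibrating each against its own genomic DNA accounts for differences in assay efficiency and, with representative strains, target copy number.

I would report about 95% infantis, calculated as 100,000 divided by 105,000, with longum making up the remaining 5%. Describe that as the share of the two subspecies' combined population, measured in cell equivalents.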